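Can a cell that leaks more look as though it leaks less? When microglia, the brain's immune cells, meet amyloid beta, their mitochondria release cytochrome c into the surrounding cytosol. Some probably leaves the cell in tiny vesicles, faster in some lines than others, so cytosolic measurements can rank the lines backwards. The difficulty is general: what collects in a place depends on the way out as much as the way in.

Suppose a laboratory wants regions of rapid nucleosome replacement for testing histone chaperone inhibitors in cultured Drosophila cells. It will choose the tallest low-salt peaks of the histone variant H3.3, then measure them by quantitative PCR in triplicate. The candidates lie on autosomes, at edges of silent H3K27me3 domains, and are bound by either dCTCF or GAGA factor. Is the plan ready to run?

Not yet. The stretch of DNA corresponds to the cytosol, H3.3 to cytochrome c, and nucleosome eviction to export. Here the error could run the opposite way, with a slow exit making a quiet site look busy. The laboratory would then test its inhibitors where there is little replacement to inhibit.

Nobody has shown that slow exit is responsible. However, in averages from one fly cell line, H3.3 peaks at dCTCF-bound edges where turnover is lower than in nearby chromatin. At GAGA factor sites the two rise together, as they generally do across the genome.

Evicted histones cannot be collected and traced to their sites, so measure arrivals. Group the candidates by the protein bound within 1 kb, briefly label newly made histones, and map them alongside nucleosome density. Choose regions whose labelling exceeds their flanks after allowing for that density.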